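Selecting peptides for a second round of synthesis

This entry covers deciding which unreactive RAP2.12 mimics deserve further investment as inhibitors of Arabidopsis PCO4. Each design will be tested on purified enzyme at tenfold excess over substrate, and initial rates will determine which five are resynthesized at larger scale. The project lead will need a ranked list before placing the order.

1. Postpone ranking. Preincubation with these mimics raises rates severalfold over held controls, making intended inhibitors resemble activators.
2. Test several designs both preincubated and added with substrate, each against matching vehicle. Enhancement is small or absent with joint addition, and this comparison settles whether order is responsible.
3. Include freshly diluted enzyme, with and without mimic, to help separate activation from protection. Fix any loss during holding first.
4. If enhancement persists, try joint addition, keeping preincubation separately to catch slow binders.
5. Order only designs that demonstrably lower rates.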